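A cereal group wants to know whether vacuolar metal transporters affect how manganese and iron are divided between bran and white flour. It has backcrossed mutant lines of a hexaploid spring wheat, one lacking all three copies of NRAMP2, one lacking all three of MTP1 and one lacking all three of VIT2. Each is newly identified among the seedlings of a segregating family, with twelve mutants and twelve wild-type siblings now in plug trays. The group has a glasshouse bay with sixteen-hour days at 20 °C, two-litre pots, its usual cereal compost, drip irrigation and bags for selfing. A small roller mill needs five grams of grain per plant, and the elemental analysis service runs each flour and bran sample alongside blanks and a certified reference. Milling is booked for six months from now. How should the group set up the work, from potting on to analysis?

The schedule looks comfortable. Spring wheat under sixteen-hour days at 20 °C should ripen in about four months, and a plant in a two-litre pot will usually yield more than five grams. Spare plants cover scattered losses, but could a whole genotype fail in this compost? The study concerns manganese and iron, yet MTP1 mainly sequesters zinc, which the compost also supplies. That justifies suspicion and no more. It took experimental work to indicate that wheat triple knockouts generally set no grain even in unsupplemented compost, because zinc builds up in anthers and carpels. Wild-type pollen does not help, and neither does a modest reduction in zinc.

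The MTP1 family, siblings included, should therefore have its plugs washed clean and go into a 1:1 mix of sand and perlite, on a separate complete feed with ZnSO₄ cut to 0.005 µM. This remedy rests on limited evidence. An iodine stain before anthesis will reveal starchless pollen if toxicity persists.

The other two families can use the normal compost and drip. After bagging and harvest, each plant's grain should be tempered alike, milled in random order and analysed as weighed flour and bran, with every mutant judged against its identically grown siblings.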